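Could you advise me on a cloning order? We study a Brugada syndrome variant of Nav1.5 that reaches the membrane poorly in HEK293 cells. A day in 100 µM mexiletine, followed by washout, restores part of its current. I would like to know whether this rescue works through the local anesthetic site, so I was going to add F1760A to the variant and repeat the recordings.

Rescue like this probably arises when drug binds channels on their way to the surface, using contacts that can differ from those behind block. Order Y1767A first. Mexiletine's chronic enhancement needs that tyrosine but persists in F1760A, so your proposed construct could falsely clear the site.

Treat the variant and double mutant with drug or vehicle for 24 hours, wash, and compare their treated-to-vehicle current density ratios. A drop toward one supports the site's involvement. Your variant may behave differently, so check that the double mutant still yields measurable current.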